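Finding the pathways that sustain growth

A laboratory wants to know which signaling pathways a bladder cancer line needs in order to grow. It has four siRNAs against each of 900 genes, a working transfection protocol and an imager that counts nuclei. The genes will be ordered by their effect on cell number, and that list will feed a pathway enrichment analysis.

Pool each gene's four siRNAs equally, at one siRNA's total concentration, and screen in duplicate. Enrichment needs only a ranking, which pools can deliver at least as reproducibly as averaged singles with a quarter of the wells. Normalize log counts within plates, average the duplicates and rank. Spend leftover wells on new sequences, since repeats preserve off-target effects that can mislead enrichment. Findings differ between laboratories, so try both formats on a subset, keeping pools unless singles agree clearly better with another vendor's siRNAs.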